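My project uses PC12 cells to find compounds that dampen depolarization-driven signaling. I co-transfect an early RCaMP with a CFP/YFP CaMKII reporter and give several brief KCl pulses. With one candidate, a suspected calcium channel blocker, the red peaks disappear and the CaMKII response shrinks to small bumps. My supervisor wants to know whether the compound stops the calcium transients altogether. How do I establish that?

You need a high-affinity calcium indicator, such as YC-Nano50, recorded beside RCaMP. A partial block could push the transients below RCaMP's useful range, and those remaining CaMKII bumps are a reason to suspect it.

The bound fraction of a sensor is roughly Cⁿ/(Kdⁿ + Cⁿ), where C is free calcium and n is the Hill coefficient. Your RCaMP's Kd is around 1 μM, and YC-Nano50's is around 50 nM. With an illustrative n of 2, going from 50 to 150 nM shifts the former by about 2% of its range and the latter by 40%. A strong ionomycin signal would tell you little about such small events.

1. Keep your reporter-plus-RCaMP dishes for the CaMKII measurements.
2. Transfect sister dishes with YC-Nano50 and RCaMP only. YC-Nano50 is itself a CFP/YFP sensor, so the CaMKII reporter must stay out.
3. Give both sets the same KCl schedule, with vehicle or compound. Start treatment before the first pulse, replenish it at each washout, and include buffer-only exchanges.
4. Subtract background, then divide the yellow/cyan ratio and the red intensity by their respective baselines. Make sure both report every pulse in vehicle.
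5. Use YC-Nano50 to score both conditions. Accept rises that coincide with KCl, recover afterward, and exceed the exchange artifacts.

If YC-Nano50 alone responds, tell your supervisor that transients survive, undetected by RCaMP, as measured in parallel cells. If neither responds, check that YC-Nano50 has room to rise from rest, for example with ionomycin and calcium, before saying that none were detectable.

Don't read similar YC-Nano50 peaks as unchanged amplitudes, because it saturates and buffers calcium. RCaMP remains useful for distinguishing larger rises. Finally, the evidence behind this advice is thin, covering only H89 in MIN6 cells, and doesn't exclude direct drug interference with RCaMP. Your paired recordings will show whether RCaMP misses events in your system.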